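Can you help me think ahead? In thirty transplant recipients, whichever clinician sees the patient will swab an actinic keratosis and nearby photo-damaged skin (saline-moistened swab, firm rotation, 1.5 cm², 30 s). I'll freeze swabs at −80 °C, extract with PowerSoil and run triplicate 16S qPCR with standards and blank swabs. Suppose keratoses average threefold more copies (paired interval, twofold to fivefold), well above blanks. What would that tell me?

The comparison is between equal areas on the same patient, so the first question is whether different clinicians could generate the difference. Pressure and technique will vary, but one clinician takes both swabs, so a generally heavy or light hand largely cancels in the ratio. Bias would require consistently harder swabbing of lesions, enough to triple recovery despite fixed area and time. That is unlikely.

Surface texture deserves more weight. Keratoses can shed scale readily, although adherent keratin can also shelter bacteria from a swab. Bacteria on that scale are part of the lesion's load, so collecting them is not itself an artefact. To erase the result, the fraction recovered would have to be about three times higher on lesions, or twice as high at the interval's lower end. Some contribution is plausible, but firm, moist swabbing for 30 seconds should collect much of the loosely held material at both sites.

Composition also affects copy counts. Staphylococci carry about five or six 16S genes and Cutibacterium about three, so even complete replacement would give only about a twofold rise from copy number. A realistic partial shift would give less.

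The result would show that keratoses in these recipients yield about threefold more swab-recoverable bacterial 16S DNA per area than nearby photo-damaged skin, most likely reflecting a higher surface bacterial load. The exact ratio of cells could differ, and the measurement would not establish viability, which organisms increased, or whether bacteria contribute to the lesion.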